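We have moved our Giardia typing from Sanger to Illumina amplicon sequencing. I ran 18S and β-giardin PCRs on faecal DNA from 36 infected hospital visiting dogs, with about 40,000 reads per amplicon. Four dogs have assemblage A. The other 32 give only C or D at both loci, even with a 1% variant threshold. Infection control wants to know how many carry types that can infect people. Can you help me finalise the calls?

The usual approach is to trust deep, concordant reads and report four of 32 plus four, but a sequencer only reads what the PCR amplified. Primers can favour one assemblage in a mixture, and both your assays can miss B. Extra depth cannot recover a template that never amplified.

1. Mark the 32 dogs "undetermined" for now.
2. Amplify glutamate dehydrogenase (GDH) from all 36 extracts. It often fails, but can reveal B that the other loci miss. Consider adding A- and B-specific PCRs.
3. Put known mixtures, with A or B as the minority in C or D DNA, through the entire workflow. Bias varies with primers, so this shows what yours can detect.
4. Call a dog "yes" if any locus reliably shows A or B, however many reads disagree elsewhere. Repeat surprises alongside blanks.
5. Use "no", meaning none detected, only where assays able to reveal both A and B in mixtures worked.

Tell infection control that at least four of 36 carry potentially zoonotic Giardia, and give the number still undetermined. Carriage alone does not prove transmission.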